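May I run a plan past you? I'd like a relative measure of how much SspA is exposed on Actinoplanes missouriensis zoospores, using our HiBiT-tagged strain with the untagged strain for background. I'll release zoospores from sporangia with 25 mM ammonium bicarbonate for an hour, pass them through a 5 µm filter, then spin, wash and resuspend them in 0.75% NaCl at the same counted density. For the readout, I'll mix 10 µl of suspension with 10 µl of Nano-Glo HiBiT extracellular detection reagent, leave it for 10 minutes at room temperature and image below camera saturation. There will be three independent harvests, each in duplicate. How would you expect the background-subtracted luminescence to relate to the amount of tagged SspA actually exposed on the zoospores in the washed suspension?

My first expectation is a roughly proportional relationship. Each accessible HiBiT binds one LgBiT to form one active luciferase, and LgBiT and substrate are supplied in excess. With matched cell densities, timing and exposure, twice the exposed tag should give about twice the light after subtracting the untagged signal.

What could undo that is the reagent breaking zoospores open, because tagged protein from inside would then count as surface protein. For that to matter, something in the mixture would have to breach the envelope enough to let LgBiT, about 18 kDa, in or tagged SspA out. But the extracellular reagent is a nonlytic formulation made to keep even wall-less mammalian cells intact, and your zoospores have a cell wall. They start in 0.75% saline, so mixing 1:1 with the buffered reagent imposes no serious osmotic shock, and ten minutes at room temperature is mild. I see no plausible cause of appreciable lysis there. Your wash also removes soluble protein released from the sporangia, and the filter holds back hyphae and intact sporangia.

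So the straightforward reading holds. Background-subtracted luminescence should scale approximately linearly with the amount of accessible tagged SspA on the washed zoospores. Average the duplicates and treat the three harvests as your replicates, and you will have the relative measure of surface exposure you want.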